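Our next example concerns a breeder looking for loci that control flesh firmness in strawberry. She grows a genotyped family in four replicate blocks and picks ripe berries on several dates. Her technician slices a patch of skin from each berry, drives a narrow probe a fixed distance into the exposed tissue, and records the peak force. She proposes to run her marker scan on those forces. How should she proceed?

Ask first what the instrument is sensing. There is reason for caution when a tester gently compresses an intact strawberry. That reading may combine skin, flesh, size and turgor, and it can carry much less genetic signal than separate skin and flesh scores from trained assessors.

Here, however, the skin has been cut away and the probe enters the very tissue she wants to study. A skin effect has no opportunity to cancel a flesh effect in that reading. Destructive penetrometry is an established way of mapping firmness, and she has no need to recruit a scoring panel.

So she should proceed as proposed. She fits peak force with genotype fixed and picking date and block random, and checks the random terms with likelihood ratio tests. She estimates heritability, as she would for any trait. Then she takes the adjusted genotype means, weighted by replication, into her scan, applies a genome-wide significance threshold, and reports any associations as loci for flesh firmness.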